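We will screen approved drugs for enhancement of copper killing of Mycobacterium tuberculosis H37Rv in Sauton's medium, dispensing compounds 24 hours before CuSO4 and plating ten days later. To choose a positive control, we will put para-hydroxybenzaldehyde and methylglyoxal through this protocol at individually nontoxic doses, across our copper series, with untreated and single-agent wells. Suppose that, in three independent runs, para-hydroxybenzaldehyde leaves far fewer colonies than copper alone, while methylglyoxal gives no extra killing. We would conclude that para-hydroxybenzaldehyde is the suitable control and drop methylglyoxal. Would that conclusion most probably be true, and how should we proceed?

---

The first thing to settle is whether para-hydroxybenzaldehyde could lower counts without enhancing copper killing. Its own toxicity is covered by the single-agent wells over the same incubation, and a large drop in three independent runs is unlikely to be a dispensing accident. Clumping or carryover onto the agar could reduce colonies, but plating dilutes an already nontoxic dose, and I see no particular reason for the combination to cause massive aggregation. Sauton's medium also lacks the albumin that would bind copper and complicate the comparison. Real sensitization is the simplest reading.

The methylglyoxal result says less. It is reactive, cells can detoxify it, and the medium is rich in asparagine, whose amino group could consume some of it. After 24 hours, both the compound and its effects might have faded before copper arrives. It could therefore be a real sensitizer that would show up with simultaneous addition or another dose.

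Does that possibility change your decision? You need a control that works when dispensed a day before copper and read ten days later, and you will have tested exactly that. A compound that works only on another schedule would be a poor control for this screen, so rescuing methylglyoxal would not alter the choice. Short-lived library drugs could be missed for the same reason, but that limits what a negative means without weakening the control that worked.

So yes, your conclusion would very probably be true. Adopt para-hydroxybenzaldehyde at the tested dose, choose a copper concentration from your series that gives clear separation from copper alone, and run the screen as planned. Drop methylglyoxal, recording it as showing no enhancement under this protocol.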